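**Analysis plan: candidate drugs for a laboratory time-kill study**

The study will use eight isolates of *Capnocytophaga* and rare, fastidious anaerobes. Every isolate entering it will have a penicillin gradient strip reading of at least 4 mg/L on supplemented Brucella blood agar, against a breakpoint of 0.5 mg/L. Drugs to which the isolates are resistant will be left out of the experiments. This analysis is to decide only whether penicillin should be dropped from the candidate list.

A hasty verdict that strips are unreliable in these organisms would wrongly keep penicillin under consideration and delay the study for needless testing. The known weakness concerns susceptible readings. Across mixed rare, fastidious anaerobes and *Capnocytophaga*, strips miss about half of the penicillin resistance found by agar dilution. Susceptible isolates therefore need retesting when the aim is to estimate a rate or to claim that resistance is uncommon.

All eight isolates in this study will already read resistant, and agar dilution bears out resistant penicillin strip calls. The decision relies on no susceptible reading, so missed resistance cannot affect it. No prevalence estimate will be drawn from this selected set.

We will check the routine quality control records, tabulate each isolate's identity and minimum inhibitory concentration, and classify it against the 0.5 mg/L breakpoint. The table will name the gradient strip as the method. We will accept the resistant readings without agar dilution and drop penicillin from the candidate list for all eight isolates.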